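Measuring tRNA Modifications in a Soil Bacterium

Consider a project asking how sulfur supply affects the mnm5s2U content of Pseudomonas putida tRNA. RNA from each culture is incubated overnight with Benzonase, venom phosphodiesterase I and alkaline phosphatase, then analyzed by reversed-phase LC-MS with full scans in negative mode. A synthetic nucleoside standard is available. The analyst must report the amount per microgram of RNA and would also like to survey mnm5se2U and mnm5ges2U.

The ion list for this analysis must include a product about 154 Da heavier than each nucleoside. These residues tend to remain joined to the neighboring uridine. Extensive digestion reduces the dinucleotide to several percent or less, but its cleavage apparently yields the heavier product as well as free nucleoside. Conventional calibration can therefore read low in a digest that looks complete. Spiked nucleoside misses the loss because it is never released from RNA.

1. Extract the deprotonated nucleoside, +154 product and dinucleotide. For mnm5s2U, use m/z 302.081, about 456.1 and 608.106. For mnm5se2U, use 350.026, about 504.0 and 656.051. For mnm5ges2U, use 438.206, about 592.2 and 744.232. Add 2.015 for positive mode.

2. Inspect the full chromatogram, since retention may differ among forms. Allow ±0.2 for the +154 product initially, then narrow the window around the observed mass.

3. Establish that each candidate shows the expected isotopes and modified-base fragments, and that enzymes incubated without RNA do not give it.

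4. Divide each form's area by its own response factor and sum the results. The synthetic standard provides only the free nucleoside's factor. A sum based on equal responses must be labeled semiquantitative.

5. Repeat the digestion at several enzyme doses and durations. A sound total remains stable while the proportions change. Where possible, measure recovery from a known amount of an oligonucleotide carrying the modification.

6. Match the report to the outcome. Negligible extra forms permit ordinary calibration. Substantial ones that cannot be calibrated call for a different, validated digestion, a lower bound based on the free nucleoside, or a statement of detection alone.

Knowledge of the +154 product rests on qualitative evidence from a single laboratory. Its structure, origin and yield remain unsettled, so no standard correction exists, and other enzyme mixtures must be checked separately.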